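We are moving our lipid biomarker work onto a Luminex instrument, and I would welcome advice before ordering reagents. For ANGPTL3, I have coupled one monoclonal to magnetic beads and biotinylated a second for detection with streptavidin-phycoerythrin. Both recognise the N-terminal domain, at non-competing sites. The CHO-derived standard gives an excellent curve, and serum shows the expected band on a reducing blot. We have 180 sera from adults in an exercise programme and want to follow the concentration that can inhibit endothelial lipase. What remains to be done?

Replace your detector with a biotinylated portion of the very clone that is on the beads. Only trimeric ANGPTL3 inhibits the lipase, and although cultured cells mostly secrete trimers, full-length monomer appears to dominate serum. Two different epitopes let monomers light up a bead just as they would an ELISA well, so expect your present pair to read more than twice the trimer level. With one clone, the bead takes up a monomer's only site. Your reducing blot cannot reveal the difference because it separates the chains.

Then work through the following steps.

1. Keep the original pair as your total assay, in separate wells. Its detector would otherwise label monomers on the trimer beads.
2. Establish the trimer content of your wild-type standard by blue native PAGE or mass photometry. For intact trimers, nM equals ng/mL divided by 190.
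3. Separate pooled serum on Superdex 200 and measure trimer, total and ANGPTL3/8 in each fraction. Trimer should emerge first, with ANGPTL3/8 just behind. The total assay should add a larger, overlapping monomer peak.
4. Repeat with wild-type and L124A spikes in separate aliquots. Wild type should enlarge the trimer peak. The mutant, which trimerises poorly, should enlarge the second total peak and barely affect the trimer beads.
5. Identify that second peak by immunoprecipitation and blue native PAGE. Size markers mislead because serum monomer elutes early, probably attached to another protein.
6. Run purified ANGPTL3/8, whose two ANGPTL3 chains could bridge your antibodies. Correct for any signal or change clones.
7. Compare samples taken after matching fasts, because eating raises ANGPTL3/8 and slightly lowers trimers. Report trimer, total, their ratio in matching units and ANGPTL3/8.

Evidence for monomer predominance is still slim, and monomer inactivity is inferred from mutants in vitro, so check the ratio before and after training. The beads will also count larger oligomers, and their readings do not establish percentage inhibition in vivo.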